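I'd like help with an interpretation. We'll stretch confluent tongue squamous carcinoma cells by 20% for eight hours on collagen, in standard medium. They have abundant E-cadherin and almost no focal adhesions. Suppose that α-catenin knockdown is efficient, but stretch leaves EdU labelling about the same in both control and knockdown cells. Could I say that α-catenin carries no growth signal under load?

You'd be judging a component by removing it, in a setting where the controls show no response. That's weak evidence whenever the treatment also triggers something capable of counteracting the effect you're seeking.

In your case, pulling on collagen contacts can activate focal adhesion kinase (FAK), visible adhesions or not. It promotes proliferation and may mask junctional inhibition in your controls. Stretch should then raise labelling in the knockdown, unless losing α-catenin also blunts the response to FAK or leaves labelling at its ceiling, in which case your statement could be a false negative. Other groups' findings are mixed, which makes this something to check.

Before concluding anything, run both knockdown groups, stretched and static, with FAK inhibited. Use PF-573228, initially 10 µM, from two hours before stretch through the EdU pulse, and include vehicle and drug-only pairs. Check by basal phospho-Tyr925 staining that FAK responds and the dose blocks it. If stretch now reduces labelling in controls, whether that reduction survives α-catenin knockdown is the test you need.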